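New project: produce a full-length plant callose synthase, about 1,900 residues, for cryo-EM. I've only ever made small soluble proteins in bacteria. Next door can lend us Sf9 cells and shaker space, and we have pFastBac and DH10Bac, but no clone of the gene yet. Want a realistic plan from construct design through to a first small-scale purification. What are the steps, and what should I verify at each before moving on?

I would express a tagged synthetic gene in Sf9 cells and purify it in mild detergent, allowing three to four months. This is a roughly 220 kDa multipass membrane protein, so try two or three homologs if you can.

Order insect-optimized genes in pFastBac, with a protease-cleavable GFP and Twin-Strep tag at either end. GFP lets you screen without purifying. Propagate at 30 °C and sequence each whole plasmid, since large membrane protein genes can rearrange.

Transform DH10Bac and select on kanamycin, gentamicin and tetracycline with X-gal and IPTG for 48 hours. Restreak white colonies and confirm insertion by PCR across both junctions. Never vortex bacmid DNA.

Meanwhile, learn to keep Sf9 cells at 27 °C and about 120 rpm without CO2, doubling daily at over 95% viability. Transfect 1 to 2 µg of bacmid per well of a six-well plate, collect virus after four to five days, and amplify once or twice. Look for swollen, green cells, and store virus dark at 4 °C.

Infect 25 mL cultures at 2 million cells/mL with 1:50 to 1:1,000 virus, sampling at 48 and 72 hours. Check for full-length protein by in-gel fluorescence, without boiling, which aggregates membrane proteins. Compare 1% DDM, LMNG and GDN extracts, with and without cholesteryl hemisuccinate, by fluorescence size exclusion on Superose 6. Proceed only with a symmetric peak clear of the void.

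From 0.5 to 1 L, pellet membranes at 100,000 g and solubilize for two hours at 4 °C in 50 mM HEPES pH 7.5, 150 mM NaCl, 10% glycerol, protease inhibitors and your best detergent. Clarify, purify on Strep-Tactin, and run size exclusion in 0.02% GDN without glycerol. Expect perhaps tens of micrograms. Verify by mass spectrometry and negative stain, and test activity with UDP-glucose and aniline blue, remembering that it may need plant partners.

If expression stays poor, switch homolog first, then try HEK293 cells with BacMam.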